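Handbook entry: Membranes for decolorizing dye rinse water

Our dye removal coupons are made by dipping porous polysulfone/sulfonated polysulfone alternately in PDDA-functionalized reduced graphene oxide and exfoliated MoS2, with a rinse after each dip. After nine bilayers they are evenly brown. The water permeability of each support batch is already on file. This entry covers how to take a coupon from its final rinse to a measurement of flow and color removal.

The usual practice is to keep MoS2 wet throughout, since drying restacks the sheets. However, charge attraction alone may not anchor a fresh coating, and it can peel away in water.

1. Before any storage soak, dry the rinsed coupon at 60 °C for 10 minutes. This helps the film hold, probably by drawing it closer to the support.
2. Move it promptly into water, because complete dehydration collapses the support pores. Brief drying costs roughly a fifth of the permeability with this polycation, mostly through changes in the support.
3. Soak an undried coupon too, and inspect both for floating brown film or bare patches. The adhesion evidence is only visual, so confirm it and adopt the mildest drying that works.
4. Calculate permeability as volume/(area × time × pressure) for coated and bare supports, dried and undried. Loss beyond that of the bare support suggests restacking.
5. Before running dye, measure steady-state polyethylene glycol rejection both before and after storage, because fast flow cannot show that the coating is intact.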